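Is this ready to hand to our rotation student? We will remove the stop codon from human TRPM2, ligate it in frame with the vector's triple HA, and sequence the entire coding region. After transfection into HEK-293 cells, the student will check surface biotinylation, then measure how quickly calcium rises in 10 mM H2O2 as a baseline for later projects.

PCR errors are the usual fear with such a long insert, but full sequencing covers those. My concern is that your baseline rests entirely on a labelled molecule. Even modest additions can alter the contacts on which behaviour depends. In self-assembling peptide fibers, merely swapping which component carries which dye changes their apparent mixing, probably for that reason.

Your label sits against the channel's C-terminal gating domain, and your student would record a misleadingly feeble response. With triple HA, human TRPM2 still passes biotinylation, but its peroxide response all but vanishes and its ADP-ribose currents fall steeply, probably because that domain is disturbed.

Change the construct first. Have the reverse primer supply a single HA with a stop codon straight after it, which largely restores function. Run untagged and mock cells beside it in the first imaging session, since complete equivalence is unproven.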